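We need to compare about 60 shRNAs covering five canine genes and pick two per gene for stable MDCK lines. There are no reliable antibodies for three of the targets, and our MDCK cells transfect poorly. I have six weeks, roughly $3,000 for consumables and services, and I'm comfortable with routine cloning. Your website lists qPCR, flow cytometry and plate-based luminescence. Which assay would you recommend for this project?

I'd use plate-based luminescence in HEK293T cells, which avoids both the missing antibodies and poor MDCK transfection.

Clone the canine target regions behind the Renilla stop codon in a dual-luciferase vector such as psiCHECK-2, as separate fragments of about 400–650 bp. Long inserts can understate knockdown in GFP reporters, especially at distant sites, and luciferase may behave similarly. Co-transfect 96-well triplicates with about 10 ng matching reporter and 90 ng hairpin, including scrambled and anti-Renilla controls for each fragment, and read Renilla/firefly at 48 hours. Reagents should fit your budget, but price the hairpin oligos first.

Allow three weeks for cloning and screening, then move the best three per gene into MDCK by lentivirus. Choose the final two by qPCR after selection, since reporters can overstate or understate endogenous knockdown.

Flow with a GFP reporter is a good alternative if instrument time is cheap. Screening directly by qPCR makes sense mainly if you already have all 60 as virus.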